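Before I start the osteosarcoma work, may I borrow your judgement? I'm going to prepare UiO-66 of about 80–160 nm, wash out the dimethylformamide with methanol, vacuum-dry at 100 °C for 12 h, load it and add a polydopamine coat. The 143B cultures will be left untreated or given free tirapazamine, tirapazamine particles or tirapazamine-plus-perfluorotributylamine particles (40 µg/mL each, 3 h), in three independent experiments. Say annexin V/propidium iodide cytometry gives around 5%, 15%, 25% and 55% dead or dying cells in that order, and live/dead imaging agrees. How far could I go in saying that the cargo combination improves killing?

Your most informative comparison is 55% against 25%, because those particles share a framework and coating. Residual dimethylformamide or carrier toxicity should be similar in both, and after methanol exchange and drying, solvent is unlikely to explain a 30-point gap.

Equal particle mass does not guarantee equal tirapazamine, though. On a rough exponential survival model, the dual particles would need to deliver about three times as much drug for dose alone to explain the difference. A second cargo is more likely to compete for pore space than triple the loading, but measure drug content and release. Free tirapazamine at 40 µg/mL supplies considerably more drug than 40 µg/mL of particles, so that comparison is not dose-matched, although the mismatch favours the free drug.

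The other limit is that perfluorotributylamine could contribute toxicity of its own or change particle settling and uptake. It is chemically quite inert, so substantial direct killing seems unlikely, and any of these routes would still mean that including it improved the formulation. They matter only if you claim a particular interaction between the cargoes.

If the gap holds across your three experiments, you can say that co-loaded particles kill more 143B cells than tirapazamine-only particles at equal particle mass, roughly 55% versus 25%, and outperform free drug under these conditions, with imaging in agreement. Stop short of synergy or hypoxia-driven activation. Synergy would need empty and perfluorotributylamine-only particles with dose-response curves, while the hypoxia explanation would need oxygen measurements and comparisons at controlled oxygen levels.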